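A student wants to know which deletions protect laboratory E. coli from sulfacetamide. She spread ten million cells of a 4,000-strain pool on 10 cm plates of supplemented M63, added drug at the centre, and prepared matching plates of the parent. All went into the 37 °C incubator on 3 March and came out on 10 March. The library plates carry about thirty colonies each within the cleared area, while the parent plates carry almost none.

Most people would simply pick those colonies and sequence them. To see whether that is sound, consider what produces a colony.

A resistant cell must first land in the selective band. The expected number per strain is (cells plated / strains) × (band area / plate area), here 2,500 × (200 mm² / 7,850 mm²), or about 60.

It must then become visible, which takes roughly the required number of doublings multiplied by its doubling time in drug. Sulfonamides can stretch that time so much that zones look empty at 48 hours, long after the lawn has finished. These plates, however, had seven days, the working endpoint for sulfonamides, so that concern does not apply.

Finally, it must be distinguished from background, and the equally old parent plates show little.

The ordinary reading therefore holds. She should sequence up to about 48 colonies per plate and call genes found in at least two. She can confirm each by mixing it 1:500 with the parent, repeating the seven-day assay, and recovering it in at least three of four zone colonies.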